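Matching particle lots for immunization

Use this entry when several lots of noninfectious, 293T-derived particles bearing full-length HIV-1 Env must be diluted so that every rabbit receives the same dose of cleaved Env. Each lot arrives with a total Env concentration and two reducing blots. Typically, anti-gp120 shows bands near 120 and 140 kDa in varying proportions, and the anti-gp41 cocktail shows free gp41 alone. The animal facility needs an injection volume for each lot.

The usual practice is to count all Env as cleaved when the cocktail finds no precursor. However, cocktails can stain gp41 well and overlook gp160 running near 140 kDa, so precursor-rich lots get underdosed.

1. Count the upper band as probable gp160. This behavior is not established across strains, so test yours.
2. Confirm the epitope and blot with 2 µg/ml 2F5, which recognizes the membrane-proximal external region. Weak specific staining of the upper band, with none of the lower, supports precursor. Include Env-free particles for specificity and comparable gp160, whose detection makes a blank interpretable.
3. Digest denatured, reduced material completely with PNGase F and probe for gp120. Glycoforms converge near 60 kDa, whereas precursor runs near 90 kDa.
4. Blot with GNA at 2 µg/ml for support, because it favors immature precursor glycans.
5. Calculate f = lower/(lower + upper) from unsaturated, background-subtracted anti-gp120 bands. Then volume = target dose/(f × total Env concentration).
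6. Mark doses as approximate, because transfer, antibody binding and shedding affect f.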